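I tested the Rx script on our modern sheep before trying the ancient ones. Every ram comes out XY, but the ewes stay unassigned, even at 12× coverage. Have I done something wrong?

Probably not. The likeliest problem is the script's human cutoffs. The usual version calls XX only when the entire 95% confidence interval is above 0.8, and XY when it is below 0.6. On sheep Oar_v4.0, Rx can run low in both sexes, probably because the assembly is incomplete, leaving rams correct but ewes unassigned. The shift is systematic, so extra coverage won't remove it.

Plot Rx and its interval for every animal, then check these in order:

1. If there are two tight, low clusters, with ewes at roughly twice the rams' value, put two cutoffs in the gap. For Oar_v4.0 at mapping quality 20, start with XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50 (SE is the standard error), leaving the rest undetermined. Confirm these on your known animals, and recalibrate for other assemblies or filters. Alternatively, try counting only uniquely mappable regions and normalising by their length.

2. If ewes are near 1 with wide intervals, look for outlying autosomes in reads per base. Check that the script uses all 26 sheep autosomes, with the right lengths and order, and no scaffolds or mitochondrial DNA.

3. If neither fits, plot depth along a ewe's X and mask abnormal stretches, including the pseudoautosomal region if your reference has a Y.

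As a fallback, median X depth divided by median autosomal depth should be about twice as high in ewes as in rams.

Before moving to ancient samples, shorten your modern reads to ancient lengths, remap, and downsample to between 1,000 and 50,000 reads to recalibrate the cutoffs and see where calls become unreliable.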